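A microbiologist with deep sequence coverage would naturally assume that a gene missing from the assembly is missing from the bacterium. At extreme GC content, however, assemblers that start from short reads can omit whole gene clusters, possibly through library bias or collapsed repeats. Assembling long reads independently can reveal them.

A plant geneticist might similarly expect both ends of a transposon to yield comparable read counts. Often one end swamps the other, probably because neighbouring sequence affects amplification and alignment. In both cases, processing changes the representation of sequences, and a generous average conceals members that scarcely get through.

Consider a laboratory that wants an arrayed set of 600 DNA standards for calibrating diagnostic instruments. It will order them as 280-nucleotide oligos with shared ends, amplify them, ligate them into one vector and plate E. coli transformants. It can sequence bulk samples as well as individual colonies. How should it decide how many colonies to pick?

The standards correspond to the genes or junctions, and cloning is the process that they must survive. Counting them beforehand would overlook any that clone poorly, and so promise too complete a set. Unlike an omitted gene, a missing clone cannot be restored by better analysis.

Shared length and ends do not prevent severe cloning skew, whose cause remains unknown. An amplicon forecast is a best case, and may be roughly 10 to 45 percentage points too high. The laboratory should scrape plates with many more colonies than it expects to pick, sequence the plasmids with minimal amplification, and reserve sister plates.

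Expected recovery after N picks is the average across designs of 1 − (1 − u·p·q)^N. Here p is the post-cloning frequency, zero if undetected, q is the sequence-perfect fraction, and u is the fraction of pure, readable picks. Pilot clones supply q and u. Choose N from this curve, and if it levels off below target, reclone or resynthesise the missing standards.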